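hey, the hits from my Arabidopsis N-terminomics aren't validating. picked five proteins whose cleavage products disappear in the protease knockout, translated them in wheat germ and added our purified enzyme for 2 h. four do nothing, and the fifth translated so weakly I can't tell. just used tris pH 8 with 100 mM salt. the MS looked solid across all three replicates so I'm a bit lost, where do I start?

Start by checking that your purified enzyme is active in that buffer, because four negatives without a positive control say little about the hits. Your MS can also be right without these being direct substrates. I'd work through the possibilities in this order.

1. The enzyme is inactive or missing something. Test a known substrate, or fluorescent casein if your protease accepts it, at pH 5.5, 6.5 and 8. Cysteine proteases usually need 2 to 5 mM DTT, most metacaspases need millimolar calcium, and vacuolar or apoplastic enzymes often prefer acid. If nothing works, check whether a prodomain needs removing and make a fresh prep.

2. The wheat germ extract interferes. Run that positive control with and without blank extract. If the extract blocks cleavage, dilute it five to tenfold or pull down tagged substrates first.

3. Cleavage is happening but you can't see it. Calculate the fragment sizes from each MS site, since losing 1 to 2 kDa is easy to miss, and check which fragment keeps the label. Use a Tricine gel for small products, or a shorter construct to magnify the shift.

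4. The hits are indirect or need their cellular context. Check that the parent proteins aren't simply less abundant in the knockout, and favour those sharing the protease's compartment and site preference. Then digest synthetic peptides spanning the sites and read them by MS. A cleaved peptide from an uncleaved protein suggests that folding or a missing partner limits access.

For the repeat, try 0.1 and 1 µM enzyme at 25 to 30 °C, sampling at 0, 30, 120 and 240 minutes, alongside a catalytically dead or inhibited control. Count the fifth protein as untested, and try a fresh template or E. coli expression.

If the enzyme works but the hits stay negative, add it to native knockout extract and look for the missing N termini by targeted MS. That keeps natural partners and modifications present, although cleavage could still be indirect.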